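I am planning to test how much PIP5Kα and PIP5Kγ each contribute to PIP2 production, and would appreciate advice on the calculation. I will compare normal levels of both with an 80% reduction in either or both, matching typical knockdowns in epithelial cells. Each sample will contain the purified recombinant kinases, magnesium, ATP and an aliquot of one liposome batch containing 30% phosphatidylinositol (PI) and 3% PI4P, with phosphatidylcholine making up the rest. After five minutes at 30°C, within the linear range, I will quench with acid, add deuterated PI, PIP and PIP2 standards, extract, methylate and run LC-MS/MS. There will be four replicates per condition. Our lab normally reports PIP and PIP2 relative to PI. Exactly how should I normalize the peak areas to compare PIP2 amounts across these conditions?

What do I need the normalization to correct? I need it to remove differences in liposome input, extraction, methylation and instrument response, without removing the effect of the kinases. PI is suitable if its amount is independent of the condition.

Could the kinases deplete it? PIP5Ks strongly prefer PI4P. They can phosphorylate PI weakly, but five minutes within the linear range should barely touch a pool that is 30/3 = 10 times larger than the PI4P pool. With purified enzymes, I also have no PI synthesis, PI 4-kinase or phospholipase to shift it as might happen in cells.

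Could the starting composition vary? Every sample receives the same liposome batch, so PI tracks the amount of substrate delivered. I would not use PIP as the denominator, because it is consumed as PIP2 forms.

Can I simply divide the raw PIP2 area by the PI area? These lipids extract, methylate and ionize differently, and their recoveries can vary separately between tubes. Your deuterated standards enter before all those steps, so I would first correct each lipid with its own standard.

Does it matter that the mass measurement does not distinguish PIP2 isomers? With PI4P as substrate and these two enzymes, I can assign essentially all the new product to PI(4,5)P2.

What would I calculate, then? I am confident that your lab's usual normalization to PI is right here. For each sample, using the same molecular species throughout, PIP2 amount = (PIP2 area / deuterated PIP2 area) × amount of PIP2 standard added. Likewise, PI amount = (PI area / deuterated PI area) × amount of PI standard added. I would divide the PIP2 amount by the PI amount, and obtain PIP/PI in the same way.

I would then divide each sample's PIP2/PI by the mean PIP2/PI of the condition with normal levels of both kinases, and report the four values per condition with their mean and standard deviation. I expect PI to stay steady and PIP2/PI to fall according to the activity removed, with the double reduction giving roughly the sum of the two single decreases.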